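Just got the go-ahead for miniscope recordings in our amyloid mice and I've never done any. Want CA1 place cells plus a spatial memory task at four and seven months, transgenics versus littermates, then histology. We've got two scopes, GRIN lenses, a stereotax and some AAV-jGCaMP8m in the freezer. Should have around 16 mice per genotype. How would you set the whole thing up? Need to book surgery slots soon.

I'd use separate cohorts of eight per genotype at each age, because months of GCaMP expression can compromise cells, and this gives age-matched histology. Expect five or six usable mice per group, enough only for large effects. If within-animal decline matters most, follow all 16 per genotype and accept some lost fields.

1. Book four to six practice mice now. Check your virus's promoter and Cre dependence, and test two dilutions around 1 to 5 × 10¹² vg/mL. Reject doses giving filled nuclei or slow travelling calcium waves.

2. Inject eight weeks before recording, using 300 to 500 nL at roughly AP −2.0, ML 1.5 and DV −1.5 mm from bregma.

3. One to two weeks later, aspirate the overlying cortex and implant the lens above the intact alveus. Get hands-on training for this step, and budget two or three mice daily, mixing genotypes and sexes.

4. Baseplate three to four weeks afterwards, then habituate for a week with a dummy scope.

5. Record 15 to 20 minutes daily on a rewarded linear track at 20 to 30 Hz, with synchronised video. Test object location memory on separate days.

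6. Perfuse and check lens placement, plaques and gliosis, comparing with the unoperated side.

Analyse blind, match running speeds and treat the mouse as your replicate.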